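A hasty reader, seeing binding vanish in cells when a 14-3-3 motif loses its last residue, would call that residue indispensable. Yet the shortened peptide still binds reasonably well if supplied already phosphorylated. The deletion also hampers addition of the essential phosphate. Wherever two functions occupy one stretch of protein, cutting it can injure both.

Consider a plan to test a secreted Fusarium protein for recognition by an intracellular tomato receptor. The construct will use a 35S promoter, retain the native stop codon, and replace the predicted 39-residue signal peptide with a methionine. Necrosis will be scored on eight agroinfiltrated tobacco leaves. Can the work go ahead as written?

Here too, everything hangs on where one cut falls. It is meant to remove an export signal, but may take residues needed for stability or recognition, much as the motif loses its kinase's help. Healthy leaves would then wrongly clear the candidate.

That is only a suspicion for Fusarium, but it warrants more constructs. A rust effector can lose recognition at a far-out predicted boundary while working four residues longer or entirely intact. Others work only without the signal peptide. Obtain the full spliced sequence, therefore, and test it beside deletions of 20, 26, 32 and 39 residues, adding any site from a second predictor. Keep the vector constant, and look for reproducible, receptor-dependent necrosis with any member.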